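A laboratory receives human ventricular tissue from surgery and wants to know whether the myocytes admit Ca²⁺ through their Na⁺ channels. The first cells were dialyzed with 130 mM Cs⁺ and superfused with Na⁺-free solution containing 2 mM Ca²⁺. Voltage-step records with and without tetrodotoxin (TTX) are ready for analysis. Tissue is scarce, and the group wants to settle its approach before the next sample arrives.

Most people would subtract the TTX records and look for an inward peak. The constant-field equation, used as a rough guide, shows why that can miss a real current.

1. TTX removes all current through the channel, and Cs⁺ is slightly permeant. The difference is therefore ΔI = I_Ca + I_Cs.
2. Define u = FV/RT, where V is voltage, T is temperature, and F and R are the Faraday and gas constants. Let P denote permeability. With Ca²⁺ only outside, I_Ca = −4P_Ca·F·u·[Ca]/(exp(2u) − 1), which is always inward.
3. With Cs⁺ only inside, I_Cs = P_Cs·F·u·[Cs]·exp(u)/(exp(u) − 1), which is always outward.
4. The ratio of their magnitudes is r = (P_Cs[Cs]/(4P_Ca[Ca]))·exp(u)·(exp(u) + 1), so ΔI = I_Ca(1 − r).
5. The 65-fold concentration excess offsets the low permeability of Cs⁺, and r grows with depolarization. Wherever r reaches one, no inward current is seen even though Ca²⁺ is entering.
6. To make ΔI equal I_Ca at every voltage, the internal cation must have negligible permeability. K⁺ fails this test, whereas N-methyl-D-glucamine (NMDG⁺) passes it.

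For the next sample, fill pipettes with 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, adjusted to pH 7.3 with HCl. Prepare the bath from 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, adjusted to pH 7.4 with HCl. No reagent should introduce Cs⁺, K⁺ or Na⁺.

Clamp at −100 mV and test every 5 mV from −90 to −25 mV. Subtract a repeat in at least 10 µM TTX and normalize to capacitance. If any cell still gives outward current, check for drift and allow longer dialysis.

Masking is plausible in human myocytes, but direct support is limited to small mouse samples. Verify any inward current by showing that holding at −50 mV abolishes it, while 100 µM Ni²⁺ and 1 µM verapamil spare it.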